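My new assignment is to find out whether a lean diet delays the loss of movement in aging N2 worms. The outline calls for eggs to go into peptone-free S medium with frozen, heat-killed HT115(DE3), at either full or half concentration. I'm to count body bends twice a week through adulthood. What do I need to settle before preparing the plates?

The main thing is when the food gets cut. In this system, half of a ration that supports normal growth can put larvae into dauer, which would leave me without aging adults to score. Intuition from live bacteria misleads here, since those can be diluted around 30- to 40-fold before dauers form. The basis for both numbers is day-to-day culture work rather than a written-up dilution experiment, but that's enough to change my schedule.

First I'll make the food. I'll freeze and thaw the pellet, hold it at 80°C for 1 hour, and resuspend it in S medium at 9 × 10^9 cells/mL. Each well of a 12-well plate gets 1.55 mL, renewed every 3 days, at 20°C and 135 rpm.

Starting the diet from eggs would need a pilot. That means three full wells and three half wells, each with 25–50 synchronized eggs. I'd count adults on days 3–5, before their offspring mature, and then confirm suspected dauers by survival in 1% SDS. Maturation on half food would clear that ration for that batch. If only the half wells failed, the first thing to try would be full feeding until adulthood. If the full wells failed too, I'd try more food, or rear on live bacteria and switch the adults to killed food, watching for live carryover.

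But an aging question doesn't require hungry larvae, and dauer is closed to adults. Whether half food will prolong their lives or starve them is an open question, so the fully fed group stays throughout.

I'll rewrite the outline so that all eggs start on full food. At about 72 hours I'll confirm adulthood, wash the worms, split them between 9 × 10^9 and 4.5 × 10^9 cells/mL, and take my first body-bend counts.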